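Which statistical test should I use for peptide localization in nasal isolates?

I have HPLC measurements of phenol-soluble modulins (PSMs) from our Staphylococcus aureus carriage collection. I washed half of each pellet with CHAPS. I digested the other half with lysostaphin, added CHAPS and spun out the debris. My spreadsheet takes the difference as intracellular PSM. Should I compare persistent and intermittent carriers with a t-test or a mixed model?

Neither test will help yet, because that difference does not measure intracellular PSM. The subtraction assumes that your lysate contains the surface pool plus the cell contents. In practice, a cleared lysate can yield less PSM than a wash of intact cells. Released proteins or lipids may bind these amphipathic peptides and carry them into the debris, although that explanation is untested. Even your positive differences are therefore unreliable.

Drop that column and compare the washes, labeled "extractable surface PSM". Divide each calibrated mass by the culture equivalent injected, which is culture volume × fraction carried forward × fraction injected. Remember that you used half a pellet. A mixed model with carrier as a random effect suits repeated measurements. Analyze the medium separately if you saved it, since it usually holds most of the PSM.

Evidence for the loss is limited, so check your own isolates. Prepare intact and lysed portions, each with and without a known peptide spike added before centrifugation. Recovery is (spiked result − unspiked result) / amount added.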